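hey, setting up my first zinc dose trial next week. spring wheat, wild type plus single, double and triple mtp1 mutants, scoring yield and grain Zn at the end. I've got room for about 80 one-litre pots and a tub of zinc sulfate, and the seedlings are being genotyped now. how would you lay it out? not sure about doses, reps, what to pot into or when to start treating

Give the triples their own low-zinc series. Even in unsupplemented soil, zinc builds up in their flowers and can sterilise them, leaving no grain at any dose.

For wild type, single and double, run four doses with five replicates, one plant per pot. If you have all three singles and doubles, use two doses (0 and 50 mg/kg) and four replicates.

1. Pot into equal weights of one well-mixed, low-zinc loam and sand blend, about 2:1, with zinc-free fertiliser. Peat compost is easier, but often contains added zinc.
2. Try 0, 10, 50 and 150 mg Zn per kg dry mix, spanning baseline to likely stress. Toxicity depends heavily on pH, so aim for about 6.5 and lower the top dose in very sandy mixes.
3. Check the tub's label. For the heptahydrate, 44 g per litre gives 10 mg Zn per ml, so you need 0, 1, 5 and 15 ml per kg.
4. Dilute each dose to the same volume, mix it through this week, and leave it moist for a week or so. Then transplant evenly sized, confirmed seedlings, ideally with wild-type siblings as controls.
5. Make one block per replicate, with one pot of every combination in random order. Give each pot its own saucer, and water with deionised water.
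6. At maturity, record grain yield, number and zinc. Report zinc per grain as well as concentration, since poorly yielding plants can look enriched.

Use 18 more pots for triples and wild types, with roots washed clean, in 1:1 sand and perlite. From transplanting, feed three times weekly with complete nutrient solution containing 0.005, 0.05 or 0.5 µM ZnSO₄, with three replicates. The lowest should allow grain, but the threshold is uncertain, so treat this as a pilot and check that pollen stains black with iodine.

Keep spare seedlings for replacing losses in the first week.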